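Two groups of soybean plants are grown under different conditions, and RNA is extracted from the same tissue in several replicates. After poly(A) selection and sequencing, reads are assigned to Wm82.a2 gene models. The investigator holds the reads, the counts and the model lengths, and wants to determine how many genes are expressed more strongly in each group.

Sequencing reads are sampled from a mixture of mRNA and whatever rRNA survived selection. Wm82.a2 annotates dozens of ribosomal DNA (rDNA) segments as genes, so both components reach the count table.

1. Let a library contain N reads, of which a fraction f match rRNA, counting each read once. There are fN rRNA reads and (1−f)N others.

2. Suppose an rDNA model of length L bases collects a share a of the rRNA reads. Its expected count is afN.

3. If a proportion m of the other reads map, normalizing to them gives RPKM = 10^9 × afN / [L × m(1−f)N].

4. Cancel N. With a and m stable across libraries, the model's abundance is a constant times f/(1−f).

5. Divide group B by group A. The constant cancels, leaving [fB/(1−fB)] / [fA/(1−fA)]. Hypothetical fractions of 0.06 in A and 0.02 in B give about a threefold drop.

6. Nothing specific to the model remains, so all rDNA models shift together. A consistent shift passes significance and fold-change tests, plentiful reads pass abundance cutoffs, and separate loci survive splice-variant removal. Fractional allocation of multimapping reads merely changes a, which cancels.

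The essential remedy is therefore to identify these models directly. Match transcripts to nuclear and organellar rRNAs, beginning at about 90% identity over 100 bases and reviewing marginal cases. Exclude the matches, keep one entry per locus, and then normalize and test. Retain ribosomal protein genes, which belong to the mRNA component. Tabulate both directions with and without rDNA, because the block can occupy a quarter to a third of one direction.

That magnitude has limited support and will vary. Check it by measuring f and comparing the flagged models with the prediction in step 5. The algebra cannot distinguish uneven carryover from a biological change in rRNA, which requires a separate measurement on unselected RNA.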